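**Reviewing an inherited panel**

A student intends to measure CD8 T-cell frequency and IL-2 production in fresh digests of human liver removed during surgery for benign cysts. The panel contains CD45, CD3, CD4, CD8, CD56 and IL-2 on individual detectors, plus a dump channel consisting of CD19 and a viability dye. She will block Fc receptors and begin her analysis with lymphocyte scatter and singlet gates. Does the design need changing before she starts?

The design is suitable. Liver panels run into difficulty when they exclude on CD14, because a donor-dependent fraction of true hepatic CD8 T cells bears that marker. Dumping it reduces the CD8 count and selectively loses active cytokine producers, including cells that make more IL-2 without stimulation.

This dump contains only CD19 and a viability dye. No gate rejects a cell for carrying CD14, so those T cells reach the final population along with the rest. Laboratories differ in how many they find, and a student who wanted that fraction, or later wished to dump CD14, should first measure it in her own digests on a separate detector. Her present totals include the cells however common they are.

She should select dump-negative, lymphocyte-sized events, use tight singlet gates to remove T cell–monocyte pairs, and take CD45+CD3+CD8+ cells without CD4 or CD56. Scatter and the requirement for CD3 already separate these from free monocytes. She can then read IL-2 in that gate and run the panel as written.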